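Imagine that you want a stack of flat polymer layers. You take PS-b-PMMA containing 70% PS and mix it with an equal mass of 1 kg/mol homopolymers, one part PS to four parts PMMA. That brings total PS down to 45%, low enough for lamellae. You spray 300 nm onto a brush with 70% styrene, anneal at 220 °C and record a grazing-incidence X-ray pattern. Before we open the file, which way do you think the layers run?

Neat copolymer rules say flat, since standing lamellae need 55–60% styrene. Here, expect them mostly upright, even through the whole thickness. Very short chains probably seek the substrate. Flat layers would deny it to the abundant PMMA homopolymer, whereas upright layers admit both additives. Cylinder-forming blends have less PMMA to exclude, so they lie down, again reversing the rule. Look for in-plane peaks at whole multiples of the primary position, with no ring. Then inspect a cross-section, because support for this picture comes from just one copolymer and brush.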